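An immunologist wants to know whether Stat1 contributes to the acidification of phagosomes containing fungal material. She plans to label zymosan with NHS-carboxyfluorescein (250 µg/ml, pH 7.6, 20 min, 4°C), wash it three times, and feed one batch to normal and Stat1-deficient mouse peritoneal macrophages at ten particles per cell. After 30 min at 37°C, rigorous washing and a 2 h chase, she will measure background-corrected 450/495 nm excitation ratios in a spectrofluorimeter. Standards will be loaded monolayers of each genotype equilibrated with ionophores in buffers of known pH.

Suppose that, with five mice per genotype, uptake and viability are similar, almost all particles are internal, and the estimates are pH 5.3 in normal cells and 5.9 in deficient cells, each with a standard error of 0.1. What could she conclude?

Let's start with what the ratio responds to, which is the protonation state of fluorescein. The amount of dye largely divides out, but coupling it to zymosan or surrounding it with phagosomal protein could shift its pK. If Stat1 had no effect on pH, could we still get this gap?

We would need a shift differing by about 0.6 units between genotypes, on particles from one batch, which also disappeared during calibration. Her standards are those same particles inside each genotype's own cells, so surface and compartment effects are already largely built into the curves. Any remainder should be far smaller. Fluorescein does lose sensitivity towards pH 5, but it can still distinguish 5.3 from 5.9.

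What else could raise the reading? External particles would report the buffer and shine brightly at 495 nm. We would need very roughly a fifth of the particles outside in the deficient cultures alone, whereas almost all are internal, with similar uptake and viability. Without a real pH difference, we would therefore expect the estimates to agree.

The gap is 0.6 with a standard error of about 0.14, giving a rough 95% interval of 0.3 to 0.9. She can conclude that Stat1 contributes to normal acidification of zymosan phagosomes in these macrophages. Deficient cells still acidify, but have about a fourfold lower proton concentration after the chase. Whether that reflects slower maturation, less pumping or more leakage remains open.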